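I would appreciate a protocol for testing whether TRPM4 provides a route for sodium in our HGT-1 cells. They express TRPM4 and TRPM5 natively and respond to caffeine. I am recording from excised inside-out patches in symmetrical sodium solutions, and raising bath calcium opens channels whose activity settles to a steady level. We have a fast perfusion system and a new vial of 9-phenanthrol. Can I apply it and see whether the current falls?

Yes, applying the blocker and measuring the decrease is the right experiment here.

Blockers become misleading in these cells when sodium is followed with the dye SBFI. In that assay, 9-phenanthrol overlaps the dye's spectrum, and nicotine lowers resting sodium. TPPO at 500 μM roughly matches the signal from 3 mM caffeine and doubles it in combination, despite TRPM5 accounting for much of caffeine's effect. Knockdown is therefore the primary test for that measurement.

You are measuring current across an excised membrane. There is no fluorescence to contaminate, and your solutions fix sodium on both sides, so proceed normally.

1. Hold the voltage constant and record in calcium-free bath solution to establish the leak.
2. Apply your activating calcium solution and wait for the steady level, so that early desensitization is not counted as block.
3. Perfuse vehicle, keeping calcium and DMSO constant through all subsequent drug applications.
4. Apply increasing concentrations of 9-phenanthrol, such as 10, 30 and 100 μM, allowing each effect to settle.
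5. Wash and record whatever recovery occurs, then remove calcium to recheck the seal. Run vehicle-only patches for the same duration to estimate rundown.
6. Subtract the leak and calculate inhibition = 1 − I(drug)/I(vehicle) from the mean currents. Repeat with patches from several independent cultures.
7. Confirm that the current is cationic by replacing bath sodium with NMDG and checking that the reversal potential shifts. This is useful because 9-phenanthrol can also inhibit calcium-activated chloride channels.

Where single openings can be resolved, measure their conductance too. A value near 25 pS fits TRPM4, although it also fits TRPM5. Concentration-dependent block of a sustained, calcium-activated cation current, beyond the loss seen with vehicle, supports describing it as TRPM4-like. Report it with the voltage, the calcium concentration and the extent of recovery.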